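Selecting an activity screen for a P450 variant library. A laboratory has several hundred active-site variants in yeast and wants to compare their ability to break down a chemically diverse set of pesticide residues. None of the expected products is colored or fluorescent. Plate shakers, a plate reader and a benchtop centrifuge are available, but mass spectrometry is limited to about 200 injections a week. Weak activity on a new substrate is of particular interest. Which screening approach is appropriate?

Use pooled LC-MS with substrate cocktails and look for products, because weak activity barely changes parent levels.

Incubate variants individually for 24 hours in deep-well plates with five to eight pesticides at about 10 µM each. Quench with an equal volume of acetonitrile, centrifuge, and pool extracts in fives, freezing the remainder. For 400 variants and two cocktails, that takes 160 injections, leaving room for parent-enzyme and empty-vector controls. Resolve positive pools the following week, then confirm with single substrates.

First check that a known weak reaction survives cocktail competition and fivefold dilution. If it doesn't, use smaller cocktails or pools. Cells can miss activity on some pesticides, probably through poor uptake, so validate each with a known metabolizer where available. Where that fails, try microsomes with NADPH (borrow an ultracentrifuge), though these can miss activity too.

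Plate assays are better for specific reactions, such as Purpald for formaldehyde from strong demethylation. Fluorogenic surrogates can miss the specificity changes you want, and NADPH consumption is confounded by uncoupling.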